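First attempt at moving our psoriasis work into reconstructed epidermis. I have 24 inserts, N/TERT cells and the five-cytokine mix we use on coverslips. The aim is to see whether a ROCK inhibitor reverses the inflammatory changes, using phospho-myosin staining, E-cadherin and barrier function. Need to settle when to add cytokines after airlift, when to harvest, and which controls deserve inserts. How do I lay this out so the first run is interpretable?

I'd run a two-by-two design, with and without cytokines and inhibitor, at one final harvest. Add cytokines basolaterally on day 10 after airlift, add inhibitor on day 12 while continuing them, and harvest on day 14. Adding both together would test prevention rather than reversal. Start with 10 ng/mL of each cytokine and 10 µM Y-27632, refreshing daily with matched vehicle.

Give four inserts each to vehicle, cytokines, inhibitor alone and the combination. Inhibitor alone matters because ROCK inhibition itself alters differentiation and junctions. If Y-27632 worsens junctions, try the ROCK2 inhibitor KD025 at 20 µM next run. Harvest another three untreated and three stimulated inserts on day 12 to show there was something to reverse. Use the last two to check stratification around day 9, and delay if there is no cornified layer.

Measure TEER on days 10, 12 and 14, subtracting a blank insert's resistance, and balance groups by starting value. Keep apical wetting brief and identical. Harvest about two hours after the last dose, fixing immediately in cold 4% paraformaldehyde. Halve each insert for paraffin sections (H&E and E-cadherin) and cryosections (phospho-myosin), scoring basal and suprabasal layers separately.

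Judge rescue by E-cadherin and TEER. Psoriasis-like cytokines can raise phospho-myosin on coverslips yet lower it in stratified epidermis, possibly by weakening the junctions that anchor it, so a further fall with inhibitor would not mean reversal. That direction isn't firmly established, so check it in your day 12 inserts.

Save the medium for IL-8 to confirm stimulation. If the tissue disintegrates, drop to 2 to 5 ng/mL next time. These inserts count as one biological replicate, so plan three independent runs.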